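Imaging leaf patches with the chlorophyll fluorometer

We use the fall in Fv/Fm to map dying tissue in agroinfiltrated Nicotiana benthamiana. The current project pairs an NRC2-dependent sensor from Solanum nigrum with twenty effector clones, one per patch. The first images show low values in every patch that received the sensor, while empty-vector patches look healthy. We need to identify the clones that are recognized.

Fv/Fm falls whatever triggers death, and a transferred sensor can activate resident NRC helpers without an effector, sometimes even under a weaker promoter.

1. Image the sensor alone in wild-type and nrc2/3/4 leaves. Damage confined to wild type implicates those helpers.
2. If so, switch to the knockout, which removes them.
3. Find an S. nigrum NRC, trying NRC2 first, that stays quiet with your sensor yet supports a known sensor-effector pair. Origin guarantees neither property.
4. Co-infiltrate sensor, that helper and each effector. Compare with effector-free patches to reveal recognition.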